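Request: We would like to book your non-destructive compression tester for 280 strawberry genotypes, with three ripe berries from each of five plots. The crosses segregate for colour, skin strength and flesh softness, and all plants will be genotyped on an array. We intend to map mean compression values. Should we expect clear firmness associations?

Reply: You have two varying tissues and would be collecting one figure for both. Combining components tends to flatten any effect that they don't share. Microscopists meet this when an enzyme moves into one patch of a fly cell: the patch brightens, its surroundings dim, and the average hardly moves.

An allele that strengthens skin but softens flesh could similarly escape our tester. That mechanism is unproven, but be prepared for few associations, or none, even if firmness is strongly inherited.

Although the evidence is limited, trained people scoring the tissues separately can recover much more genetic signal. Please train your assessors together on nine-point skin and flesh scales. Bring fruit on picking day, let us compress it first, and then score it, recording assessor and date for adjustment. Map both scores as your primary traits. Even if our readings correlate with them, keep scoring unless the instrument also matches their heritability and prediction of held-out genotypes.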